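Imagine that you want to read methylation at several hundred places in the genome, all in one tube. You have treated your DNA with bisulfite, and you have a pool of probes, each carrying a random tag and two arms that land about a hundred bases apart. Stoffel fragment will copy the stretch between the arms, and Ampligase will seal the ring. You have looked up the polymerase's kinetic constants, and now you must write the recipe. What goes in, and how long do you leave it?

Most of you would put the dNTPs above the Km, in the micromolar range. But Km tells you about speed, and you care about which rings form. Correct ones compete with empty and chimeric ones, and adding nucleotide can leave you with fewer inserts. Perhaps the polymerase displaces the ligation arm, though that is untested.

So begin at 5 to 50 nanomolar, and give it sixteen hours near 50 degrees. Short or hot fills tend to do worse.

Will you run out? Multiply genome copies by targets by gap length. A hundred nanograms of human DNA with five hundred targets needs about 2.5 femtomoles. Twenty-five microliters at 5 nanomolar holds 125.

Labs disagree about this, so check it yourselves. Cross 5, 50 and 500 nanomolar with 50 and 53 degrees, and sequence the products, because empty rings also raise library concentration. Shortlist the conditions rich in inserts, then take the one covering the most targets. Even then, expect only about half of an unbalanced panel to be usable.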